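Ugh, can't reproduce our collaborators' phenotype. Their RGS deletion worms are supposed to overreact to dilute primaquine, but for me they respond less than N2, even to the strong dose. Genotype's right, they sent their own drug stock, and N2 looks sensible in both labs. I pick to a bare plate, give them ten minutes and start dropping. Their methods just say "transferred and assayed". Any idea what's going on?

My best bet is time off food. Food changes ASH avoidance responses through serotonin and dopamine, and an RGS mutant can look defective at ten minutes but hypersensitive later, while N2 looks normal. Excess signalling probably weakens ASH output until food deprivation damps it enough to enhance avoidance instead. With quinine, rgs-2 and rgs-3 single mutants switch by about 30 minutes and the double needs 45 to 60, though your strain and primaquine may differ.

Ask them exactly what plate they use and how long they wait, ideally with a phone video. Meanwhile, test both strains on a thin lawn and after 10, 30, 45 and 60 minutes off food, staggering transfers. Use buffer and both doses, with at least 40 fresh worms per condition across three days, scored blind. Compare with N2 at each time, since its avoidance declines too, and go longer if the mutant is still gaining. If the mutant overtakes N2, confirm that condition with fresh worms and adopt it.

If the ranking never changes, check these next:

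- The mutant may adapt more readily. Give each worm one drop, or compare first drops in your existing data.
- Rearing may differ. Match their age, temperature and bacteria, and keep worms unstarved for three generations.
- Your stock may carry a background mutation that genotyping misses. Thaw an early freeze or request a fresh plate, then outcross if needed.

Transfer via an intermediate bare plate for the off-food groups, since bacteria carried on the pick blur the comparison. If you're still stuck, swap worms and assay plates and run them together over a video call.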